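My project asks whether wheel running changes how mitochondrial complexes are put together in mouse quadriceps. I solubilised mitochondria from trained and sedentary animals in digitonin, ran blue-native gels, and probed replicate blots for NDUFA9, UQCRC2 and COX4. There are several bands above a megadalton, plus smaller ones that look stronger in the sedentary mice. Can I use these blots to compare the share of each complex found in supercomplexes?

Yes, these gels suit that question. Smaller bands on a blue-native blot deserve particular suspicion when the target is ATP synthase, because Coomassie G-250 can separate its F1 and Fo portions and make assembly look incomplete. That measurement belongs on a high-resolution clear-native gel. Your probes recognise Complexes I, III and IV in digitonin extracts, and blue-native PAGE is an appropriate, standard way to examine their supercomplexes.

Begin by aligning the replicate blots and assigning each band according to its size and the antibodies it binds. A large band positive for all three is consistent with a respirasome. Then, for each antibody, subtract background, add up the supercomplex signals and divide by the signal from the whole lane. Use exposures in which no band is saturated.

Confirm from your records that all samples received the same amount of digitonin per gram of protein, since this affects what is solubilised. Finally, compare the fractions between trained and sedentary groups, counting each mouse as one replicate.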